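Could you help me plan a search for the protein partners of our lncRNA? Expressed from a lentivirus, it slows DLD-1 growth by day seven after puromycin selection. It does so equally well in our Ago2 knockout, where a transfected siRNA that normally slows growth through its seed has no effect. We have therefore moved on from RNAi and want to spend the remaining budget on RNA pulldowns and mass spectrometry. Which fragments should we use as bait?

Hold off on baits until you have tested expressed shRNAs in that knockout. Seed repression needs no slicing, so other Argonautes can carry it out, and Ago2 loss can disable a transfected siRNA while leaving hairpins active. Your search assumes an exclusion you have not yet made.

Put at least two known seed-acting shRNAs and a scrambled control into comparable lentiviral vectors. Use the same puromycin selection and day-seven readout in parental and knockout cells. Confirm expression, and compare each construct with its negative control within each genotype.

If the hairpins stop working while the lncRNA still slows growth, you have evidence against RNAi and good reason to design baits. If they keep working, you know only that Ago2 is not required here. In that case, also remove Ago1 and Ago3, repeat the controls, and measure Ago4, which may rise. A T6B peptide pulldown of all four Argonautes, sequenced alongside empty vector, can reveal loaded lncRNA fragments.

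Results differ between labs, so let these controls establish how your DLD-1 cells behave.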